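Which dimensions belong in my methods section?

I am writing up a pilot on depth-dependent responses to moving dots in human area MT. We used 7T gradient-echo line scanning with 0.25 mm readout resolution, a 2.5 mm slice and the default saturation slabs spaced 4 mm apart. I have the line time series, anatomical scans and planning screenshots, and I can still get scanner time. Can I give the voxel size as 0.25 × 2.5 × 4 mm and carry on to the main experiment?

Best answer: Quoting 4 mm would probably understate your line width, perhaps severalfold, and credit MT layers with signal from neighbouring tissue. Thick slabs have soft edges, and everything they leave collapses into the line. Your spacing produces roughly 7–9 mm on some systems, while others require overlap to become that narrow.

Repeat the pilot settings with phase encoding enabled, adding an unsaturated reference. Average about ten profiles across the line and report their full width at half maximum.

Then tune the main experiment. With slab thickness T and gap G, the centres belong at ±(T + G)/2. Decrease G from +4 mm, passing below zero only while the centre keeps enough signal. Track width, centre signal and the share of total signal lying outside both the measured and the intended width. Choose the tightest setting with acceptable temporal SNR, and recheck it each session.

Default slabs realistically deliver 6–9 mm, because tightening them suppresses the line too. If your patch demands about 4 mm, have thin, sharp inner bands and thick outer bands programmed.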